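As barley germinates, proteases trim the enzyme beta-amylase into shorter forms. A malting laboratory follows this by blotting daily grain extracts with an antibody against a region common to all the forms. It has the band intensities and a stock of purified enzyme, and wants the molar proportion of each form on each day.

Calibrate the blot against a Coomassie-stained digest containing the same forms. The reason is that a band's intensity is I = rN, where N counts molecules and r is signal per molecule. Raw shares equal molar shares only if r cancels, yet denatured forms sharing a complete epitope can have very different values. No general rule predicts them.

Stain intensity C roughly follows mass, so C/M estimates relative moles, with M calculated from sequence. Blotting the same load gives W, hence r = WM/C within linear ranges. Each tracked form's proportion is therefore approximately (I/r)/Σ(I/r). As r approaches zero, even abundant forms vanish.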